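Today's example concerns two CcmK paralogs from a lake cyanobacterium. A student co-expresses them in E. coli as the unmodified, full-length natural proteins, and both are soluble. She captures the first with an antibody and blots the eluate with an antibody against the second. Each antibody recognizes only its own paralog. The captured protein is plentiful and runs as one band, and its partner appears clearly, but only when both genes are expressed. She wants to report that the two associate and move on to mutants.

The partner band in a pull-down reflects the proteins as you built them, including anything you attached to their ends. That is why tag position can decide whether you see shell proteins associate. With Synechocystis CcmK3 and CcmK4, a C-terminal tag on CcmK4 appears to bring proteolysis, and tags at matching ends weaken the signal. You would put His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. With an unfamiliar tagged pair, you would first screen the four arrangements against the bait paired with itself.

Now look at what this student expressed. Her proteins are unmodified, and her antibodies recognize them directly. There is no tag to move, so such a screen has nothing to fix.

She should read the blot in the ordinary way. The bait is recovered intact and the partner depends on it, so the proteins associate in E. coli. She can make her mutants and compare partner signal per recovered bait with wild type. Claims about sharing one hexamer, or entering native shells, would need further evidence.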